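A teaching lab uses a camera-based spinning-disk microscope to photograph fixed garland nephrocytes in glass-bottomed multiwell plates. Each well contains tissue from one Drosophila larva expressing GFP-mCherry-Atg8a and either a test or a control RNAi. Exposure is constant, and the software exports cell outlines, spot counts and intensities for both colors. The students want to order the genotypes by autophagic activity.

Sorting by spot count could reverse the order, because these cells apparently digest the reporter too fast to show large autophagosomes, and leftover mCherry is unreliable.

Suppose reporter is produced at rate s and cleared at rate kG, where G is its concentration. At balance, G = s/k. With production and cell size equal, more autophagy raises k and lowers G.

Therefore, divide each larva's background-subtracted, whole-cell GFP by the control average and rank the lowest as most active. This index is uncalibrated and labs report mixed outcomes, so confirm that Tor RNAi decreases it and Atg5 RNAi increases it.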